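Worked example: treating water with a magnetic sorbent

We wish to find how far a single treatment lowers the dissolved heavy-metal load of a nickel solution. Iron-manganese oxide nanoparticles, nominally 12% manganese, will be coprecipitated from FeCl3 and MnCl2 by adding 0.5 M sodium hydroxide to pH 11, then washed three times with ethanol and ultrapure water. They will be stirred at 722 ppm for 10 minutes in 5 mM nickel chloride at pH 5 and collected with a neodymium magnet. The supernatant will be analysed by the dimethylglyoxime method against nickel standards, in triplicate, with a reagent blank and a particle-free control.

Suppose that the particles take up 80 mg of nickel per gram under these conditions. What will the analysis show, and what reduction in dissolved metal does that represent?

The starting nickel concentration is 5 mmol/L × 58.7 mg/mmol, or about 293.5 mg/L. A dose of 722 ppm is 0.722 g/L, so the particles remove 0.722 × 80 = 57.8 mg/L, leaving about 236 mg/L.

Could the particles release enough iron or manganese to offset this removal? Iron(III) oxides are practically insoluble at pH 5. Manganese is more mobile, but the entire dose contains only 0.12 × 722 = 87 mg/L, and two-thirds of that would have to dissolve to cancel the gain. Washing has removed soluble salts, and ten minutes in such mild acid should release little beyond surface manganese. Even a rough allowance of 5% adds only about 4 mg/L, shifting the result by one or two percentage points.

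The particle-free control will therefore read about 293 mg/L and the treated supernatant about 236 mg/L (4.0 mM). One treatment lowers the dissolved metal by about 58 mg/L, or roughly 20%.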